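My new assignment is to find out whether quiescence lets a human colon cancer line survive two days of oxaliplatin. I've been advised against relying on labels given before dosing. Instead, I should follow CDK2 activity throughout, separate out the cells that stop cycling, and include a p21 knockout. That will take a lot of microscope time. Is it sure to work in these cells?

It will show me which cells switch, whether or not switching helps them. It is not sure to show protection. In nontransformed human breast epithelial cells, stress rapidly makes many cycling cells quiescent, and those that keep cycling survive worst. For my cancer line, protection is unsettled, and I should assume that starting labels can change.

I'll record the CDK2 reporter's cytoplasmic/nuclear ratio every 12 minutes, from a day before dosing to the end. Conversion means a fall below 0.6 without mitosis, or daughters staying at 0.5 or lower from 3 hours after anaphase. Already quiescent, converting and persistently cycling lineages each get their own survival curve.

Wild type and knockout will both get drug and vehicle. Extra drug-induced death in the knockout would support protection, although p21 could also act through apoptosis.

A cell has to live long enough to convert, which could make conversion look helpful. I'll book the time, classify lineages alive at 16 hours, and credit conversion only if its advantage holds for deaths after that.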